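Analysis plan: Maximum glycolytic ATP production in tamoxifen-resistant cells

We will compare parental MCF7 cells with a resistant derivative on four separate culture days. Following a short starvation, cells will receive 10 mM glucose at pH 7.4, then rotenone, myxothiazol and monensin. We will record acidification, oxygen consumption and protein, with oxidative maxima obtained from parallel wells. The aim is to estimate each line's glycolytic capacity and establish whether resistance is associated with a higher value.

Every plate will include sugar-free wells of both lines, some given only glutamine and some only pyruvate, on exactly the same starvation and injection schedule. Such wells can show apparent glycolysis after this drug combination, so glucose wells alone could overstate capacity. Pre-injection readings will not serve as a substitute, because the signal may be absent until the drugs arrive. We provisionally expect around a sixth of the glucose value, although support for that figure is narrow.

**Conversion.** We will subtract cell-free drift and divide acidification (mpH/min) by the buffering power of the relevant medium (mpH/pmol H⁺). Respiratory acid will be removed at 0.95 times mitochondrial oxygen consumption for glucose. That term vanishes with complete inhibition and cannot account for the sugar-free signal. Remaining protons will be converted one for one to ATP and normalized to protein, assuming negligible growth during the assay.

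**Reporting.** For each line, we will tabulate the glucose result G, each sugar-free result B, and B/G. The conversion is fully validated only for glucose, so B will be called apparent capacity and will not be read as glycolysis supported by those fuels.

**Sensitivity.** We will calculate G − B within each culture day. The comparison between lines, total capacity (glycolytic plus oxidative maxima) and any flexibility index will be evaluated with B retained and removed. Only conclusions common to both analyses will be considered robust, because subtraction presumes an equal background in glucose. Rates preceding the drugs will not be adjusted for B.

**Verification.** Before quoting an absolute capacity, we will measure lactate release and proton production over a shared interval in glucose and glutamine wells. An acid surplus of about B in glucose wells will support subtraction, and agreement will count against it. Pyruvate wells are excluded from this check because their substrate can yield lactate without net acidification.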